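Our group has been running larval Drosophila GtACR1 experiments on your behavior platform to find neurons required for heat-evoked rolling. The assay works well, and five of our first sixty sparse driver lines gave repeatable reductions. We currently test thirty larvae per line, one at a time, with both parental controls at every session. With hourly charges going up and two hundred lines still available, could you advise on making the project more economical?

I'd screen in two stages. Test 10 to 12 larvae per line, then take roughly the lowest-rolling fifth to thirty, using fresh crosses and both parental controls. In the first pass, share one effector control per session, ideally crossed to an empty driver, and include a few larvae from a known hit. Driver-only controls can wait for confirmation.

Before switching, repeatedly subsample your sixty existing datasets and choose a cutoff that reliably retains your five hits. If they slip through, use fifteen larvae. This should roughly halve testing, at some cost in sensitivity to weak effects.

If heat and light are uniform across the arena, recording five to ten larvae together could save more, but validate that with a known hit first. Do all sorting and video scoring outside booked hours.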